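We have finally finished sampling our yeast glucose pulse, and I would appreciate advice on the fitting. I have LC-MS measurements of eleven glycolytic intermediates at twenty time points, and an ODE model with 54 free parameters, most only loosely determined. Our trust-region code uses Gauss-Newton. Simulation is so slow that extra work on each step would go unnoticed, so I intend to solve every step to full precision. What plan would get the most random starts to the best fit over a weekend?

Noisy time courses like yours leave many directions weakly constrained, and Gauss-Newton only approximates their curvature. Full-space exact steps probably follow those errors further, and usually produce fewer successes per gradient evaluation, even when the algebra goes unnoticed.

Instead, at every iteration, take the gradient and the SVD-based Newton direction, and minimize your quadratic model only in their plane, inside the trust radius.

This does not win in every lab, so first give both solvers identical starts. Compare best-fit hits and hits per gradient evaluation, keeping exact steps only if they clearly lead.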